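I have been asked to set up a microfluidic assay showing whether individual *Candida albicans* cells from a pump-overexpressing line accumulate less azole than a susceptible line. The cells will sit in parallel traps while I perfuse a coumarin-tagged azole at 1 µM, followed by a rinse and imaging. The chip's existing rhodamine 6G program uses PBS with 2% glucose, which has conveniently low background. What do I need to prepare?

The first thing to change is the loading reservoir, which needs YPAD. At 1 µM this azole gives no clear labeling of *C. albicans* in PBS, and glucose doesn't rescue it. I would get two dark channels and might blame the chip or the probe. In YPAD, susceptible cells label while high-efflux cells stay dark. Rhodamine behaves the opposite way, so its program is a poor guide.

I'll dilute overnight cultures 1:50 in YPAD and shake them for two hours at 30 °C. Then I'll seed the traps and perfuse probe in the same medium. PBS comes in only for the final rinse and imaging, which still gives me my low background.

I want the lowest dose that labels clearly, so I'll begin with 1 µM for two hours. Going to 10 µM would give visible staining within an hour, but it saturates by two, which is unhelpful for comparing cells.

The channels must all get the same exposure to probe. In susceptible cells, signal from the more potent enantiomer shoots up after roughly 150 minutes while the weaker one's plateaus. I'll note which we have and rinse every channel at 120 minutes.

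Each chip needs susceptible *C. albicans*, plus unstained cells imaged at identical settings. If the susceptible channel is dark, I can't interpret its neighbors. If anyone wants to know how resistant the lines are, I'll measure minimum inhibitory concentrations, since brightness doesn't follow them even in YPAD.

Should we later change the probe, dose or strains, I'll run a growing susceptible and high-efflux pair in PBS, glucose PBS and YPAD for two hours, and keep whichever labels the first and separates the two, preferably YPAD. For the first chip, I'm filling the probe reservoir with YPAD and the rinse reservoir with PBS.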